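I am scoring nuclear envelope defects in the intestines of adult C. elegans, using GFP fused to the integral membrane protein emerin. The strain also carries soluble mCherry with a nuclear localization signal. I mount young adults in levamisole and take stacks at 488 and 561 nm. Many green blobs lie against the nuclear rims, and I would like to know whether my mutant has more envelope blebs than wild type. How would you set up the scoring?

Before scoring anything, briefly fix a batch in water at 95°C, with no chemical fixative. In living animals, a naturally fluorescent gut granule touching a nucleus can look just like a bleb, and thresholding will not reliably separate them. Heating extinguishes almost all granule signal on both your laser lines, while GFP embedded in the nuclear membrane usually stays put and stays bright.

Skip the levamisole for this batch, because it can elongate nuclei during fixation. Pipette about 1 ml of the hot water onto rinsed worms, then cool them quickly. Find the minimum effective time between a few seconds and a minute.

Validation so far is sparse, so compare fixed and live siblings of both genotypes on one day at matched settings. Unobstructed stretches of rim should agree in shape and intensity. Untagged worms should retain only a small fraction of their background-subtracted gut signal. Then score blebs per nucleus blind, averaging within each worm.

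Read the mCherry live. Nuclear interior reporters deteriorate with heat, like cytoplasmic, peripheral membrane and mitochondrial ones. Expect a rounder gut lumen too.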